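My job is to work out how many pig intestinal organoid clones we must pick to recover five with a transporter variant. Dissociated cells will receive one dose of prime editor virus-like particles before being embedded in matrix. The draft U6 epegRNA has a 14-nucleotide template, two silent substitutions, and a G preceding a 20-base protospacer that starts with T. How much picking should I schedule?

The count depends on editing frequency, so I should first ask what sets that. One component has been lengthened for ease of synthesis, and the cells get just one helping of it. When a reagent decays without being replenished, anything that slows its assembly or action reduces how much it ever accomplishes.

For us that component is the guide, whose extra G probably hinders loading and may delay nicking. At some targets in cultured cells, particle editing falls about three- to fivefold as a result of the extension. I can only suspect the same in pig organoids, but it would mean picking three to five times as many clones, or coming up short.

I'll therefore schedule a pilot before committing to a number. The lead design will be the native 20-nucleotide spacer, T included, with a second 20-mer in which G replaces the T. After checking that the vector adds no G, I'll package both beside the extended draft, run replicated dose series at matched particle numbers, and sequence on day three. I'll choose the spacer below saturation and calculate the picking from its efficiency at our working dose.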